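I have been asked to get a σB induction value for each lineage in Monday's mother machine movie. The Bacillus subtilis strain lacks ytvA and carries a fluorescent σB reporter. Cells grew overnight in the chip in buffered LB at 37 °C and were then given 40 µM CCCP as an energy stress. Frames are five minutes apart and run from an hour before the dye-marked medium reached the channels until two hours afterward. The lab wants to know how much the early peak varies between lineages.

Before I take peaks from a movie this short, I should ask whether the response could have arrived after it ended. That happens with mycophenolic acid, which depletes guanine nucleotides and needs roughly three hours just to bring the reporter halfway up. With that drug I would need a much longer recording and would score the plateau.

These cells received CCCP, though, which blocks ATP production directly. At 40 µM in this medium, I expect half-maximal fluorescence in about 20 minutes and a transient response. Two hours of frames should contain the peak, and waiting for a late plateau would only measure its aftermath. The ordinary early readout is the right one.

I will set time zero at the dye's arrival and average each lineage's preceding frames for its baseline. Then I will take its highest signal after arrival and subtract that baseline, looking over the images for dying cells or crowded channels that could fake a peak. The median and spread of those amplitudes will answer the question.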